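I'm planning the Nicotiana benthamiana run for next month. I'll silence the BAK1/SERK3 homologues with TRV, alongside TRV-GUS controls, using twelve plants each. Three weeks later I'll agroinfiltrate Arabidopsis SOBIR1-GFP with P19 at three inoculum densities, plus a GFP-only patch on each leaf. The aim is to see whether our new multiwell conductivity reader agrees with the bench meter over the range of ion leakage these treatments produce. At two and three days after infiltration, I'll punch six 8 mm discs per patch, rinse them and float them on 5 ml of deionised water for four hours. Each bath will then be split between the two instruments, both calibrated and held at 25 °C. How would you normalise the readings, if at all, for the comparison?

Each bath is split between two instruments, so both see the same liquid at the same temperature. Differences in leaf age, disc damage, silencing and expression all affect how many ions are present, but they affect both halves alike. That variation is useful here because it spreads out your samples.

The usual reason to boil the discs and express leakage as a percentage of the total is to compare tissues. Dividing both readings by a shared total would leave their ratio unchanged while obscuring the conductivity at which any disagreement occurs. Using each instrument's own total would be worse, since a reader that ran ten percent high would appear perfect. Subtracting the GFP patch could similarly hide a constant offset.

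Could the range be too narrow? Cell death may level off as inoculum rises, making your three densities look alike. However, the GFP patches should anchor the bottom, and BAK1 silencing and the two sampling days should supply intermediate values. A much shorter float would crowd everything near the water background, while a much longer one would let damaged discs approach exhaustion. Four hours seems comfortably between those limits, and leakage stops mattering once the liquid is off the discs.

Volume has a more practical limit. Much more water would dilute the weak samples, and much less would leave a probe partly exposed. Your split gives about 2.5 ml each, which suits a small conductivity cell but not every bench probe.

I would therefore leave the readings unnormalised, in µS/cm, and plot each pair's difference against its mean, reporting bias and limits of agreement and how they change across the range. Calculate the uncertainty with baths grouped by plant. Beforehand, confirm that a standard reads the same in your split volume as in a generous one, and decide how much disagreement you can accept. I am very confident that raw readings are the right comparison, and fairly confident that these treatments will cover the range without large gaps.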